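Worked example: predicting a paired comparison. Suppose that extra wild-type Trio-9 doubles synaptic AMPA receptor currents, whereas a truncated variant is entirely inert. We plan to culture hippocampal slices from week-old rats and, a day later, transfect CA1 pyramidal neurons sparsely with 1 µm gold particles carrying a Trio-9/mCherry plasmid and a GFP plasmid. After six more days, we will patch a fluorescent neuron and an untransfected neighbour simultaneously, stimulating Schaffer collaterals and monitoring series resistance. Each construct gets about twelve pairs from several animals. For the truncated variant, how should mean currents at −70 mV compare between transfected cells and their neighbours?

Biolistic transfection delivers DNA to only a few scattered neurons, so the recorded cell carries the construct while virtually all of its presynaptic partners remain normal. Its neighbour shares the slice, the culture history and the stimulated fibre bundle. Recording both at once therefore controls for stimulus strength and slice health, and at −70 mV the excitatory current mainly reflects AMPA receptors.

The transfected cell also makes GFP and mCherry, which its neighbour lacks. To shift the comparison, these proteins would have to change synapse number or strength appreciably. They are soluble markers with no synaptic signalling role, and several days of ordinary expression generally leaves basal transmission intact, so they should not alter the prediction.

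With the inert truncated variant, mean currents should be about equal in transfected cells and their neighbours, giving a ratio near 1, compared with about 2 for wild-type Trio-9. Individual pairs will scatter on both sides of equality because each cell receives a different sample of the stimulated axons, but the twelve pairs should show no consistent difference.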